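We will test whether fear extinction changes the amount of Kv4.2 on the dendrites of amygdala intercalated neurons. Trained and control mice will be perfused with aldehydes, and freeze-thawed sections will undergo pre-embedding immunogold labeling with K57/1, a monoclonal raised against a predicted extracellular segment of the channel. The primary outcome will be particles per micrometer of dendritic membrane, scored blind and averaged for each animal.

Scorers will record gold on each side of the membrane separately. K57/1 marks the cytoplasmic side in these fixed neurons, so an outer-side rule based on its immunogen would miss the signal and could conceal a training effect. Before unblinding, we will verify that inner-side labeling is absent from Kv4.2 knockout sections and is distributed like labeling for the Kv4.2 C-terminus. Once both conditions are met, we will accept it as specific and compare the groups using inner-side particles divided by membrane length.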